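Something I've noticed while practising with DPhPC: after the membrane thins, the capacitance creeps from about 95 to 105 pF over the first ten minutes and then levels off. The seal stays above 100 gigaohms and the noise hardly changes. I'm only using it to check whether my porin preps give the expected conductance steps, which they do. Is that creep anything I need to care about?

No, that's normal settling. After a painted membrane thins, solvent keeps draining into the surrounding annulus, so the bilayer gets slightly larger and thinner, and both raise the capacitance. A 10% rise that levels off, with a seal above 100 gigaohms and steady noise, describes a healthy membrane.

It won't affect your check either, because the size of a conductance step depends on the pore and the electrolyte, not on the bilayer area. I'd just keep a simple routine:

1. Let the capacitance plateau before adding porin, which gives you a protein-free baseline at the same time.
2. Note the final value, so you know what is typical for that aperture.
3. Repaint only if the capacitance falls substantially, or keeps climbing along with leak or noise before any protein goes in.

Your preps are giving the expected steps, so carry on as you are.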